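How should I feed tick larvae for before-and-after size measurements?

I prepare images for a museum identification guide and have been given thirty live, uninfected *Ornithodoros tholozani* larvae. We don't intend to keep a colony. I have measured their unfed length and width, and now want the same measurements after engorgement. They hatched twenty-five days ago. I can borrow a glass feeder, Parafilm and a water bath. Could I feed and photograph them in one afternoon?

Plan on photographing them the following morning. An afternoon on Parafilm will probably leave most of them flat, apparently because they are too tiny to attach and feed. They do engorge when placed right in the blood, and most survive.

Use them while they are 14–32 days old. Add five larvae to a small conical tube holding 100 µL of heparinized bovine blood, and leave it in your bath at 35°C overnight. Rinse them three times with phosphate-buffered saline, dry them, and keep each in its own ventilated vial. Try one tube first, because the best timing is uncertain.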